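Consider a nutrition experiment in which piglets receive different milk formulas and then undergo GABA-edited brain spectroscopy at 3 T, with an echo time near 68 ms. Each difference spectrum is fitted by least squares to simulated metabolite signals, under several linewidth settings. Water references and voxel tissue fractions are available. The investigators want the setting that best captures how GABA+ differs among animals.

Write the local signal as G + M + A + noise, where G is GABA, M is macromolecules and A is the 3.2 ppm feature. With a flat baseline and one fitted component F, the residual is G + M + A − F + noise. Reducing this to noise forces F ≈ G + M + A, although the target is G + M. A correct fit must therefore leave A behind.

Check whether piglet spectra show A, then choose a setting whose F excludes it. Given enough animals, confirm that water-referenced estimates, before tissue correction, rise with grey matter fraction.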